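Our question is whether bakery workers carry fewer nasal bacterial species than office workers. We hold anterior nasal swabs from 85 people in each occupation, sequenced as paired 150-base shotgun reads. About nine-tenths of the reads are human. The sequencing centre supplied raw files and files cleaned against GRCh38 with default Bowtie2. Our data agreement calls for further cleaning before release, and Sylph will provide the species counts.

Measure every swab's richness under two host filters before comparing occupations. Align against T2T-CHM13 with default end-to-end Bowtie2 for one version, and with `--very-sensitive-local` on independent mates for the other. Drop any pair in which either mate aligns. Run Sylph with identical settings and record the loss as 1 − (sensitive count / default count), alongside Shannon diversity and evenness.

Allow for losing about two species in three, even from the centre's cleaned files. That estimate comes from a single body site and profiler, and the roles of the preset and unpairing have not been separated. Checking only overall composition would miss the loss, because abundant species mostly remain. A viral simulation can miss it too.

Next, find which species consistently decline, fitting filter as a fixed effect and swab as a random effect. For survivors, inspect the change in estimated average nucleotide identity. As a rough guide, lower identity points to discarded bacterial reads, and higher identity points to reduced human interference. Cover a range of GC contents, since there are tentative signs that low-GC genomes lose more.

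Where a missing species matters to the bakery question, map the rejected reads to its genome and to the human genome. Widely distributed, full-length bacterial alignments favour a real loss. Stronger human alignments favour an artefact. Do not declare either total the true richness.

Estimate the occupational difference once per filter and publish both estimates. If they disagree, state that the conclusion depends on filtering. Never mix versions within a comparison, and reprocess any outside cohort to match.

Finally, store the original reads under controlled access and release the sensitive T2T-CHM13 files. The centre's GRCh38 output may still disclose a participant's sex. Make no claim of anonymity from an empty rerun with the same settings and reference, since that test is circular.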